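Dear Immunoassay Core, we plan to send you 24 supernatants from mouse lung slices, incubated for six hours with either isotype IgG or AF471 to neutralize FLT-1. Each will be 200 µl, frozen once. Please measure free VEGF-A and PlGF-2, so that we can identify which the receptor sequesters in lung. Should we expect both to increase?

Thanks for the details. Your design detects a bound molecule only if the treatment sets it free. In any assay like that, "nothing was held" and "nothing was let go" produce the same number.

We wouldn't count on both increasing. With immobilized receptor, AF471 liberates mouse VEGF-A but no measurable PlGF-2, for reasons still unknown. If slices behave likewise, you would miss sequestered PlGF-2 altogether.

Since a neutralizing antibody can discriminate even between ligands whose sites overlap, please send some of yours ahead of the samples. We'll load FLT-1-coated wells with each ligand for two hours at 2 ng/ml, maintain that concentration during six hours with antibody or isotype around your dose, and measure what survives washing. For any ligand that isn't displaced, we'll report an unchanged level as inconclusive and recommend receptor knockdown or a direct assay of complexes.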